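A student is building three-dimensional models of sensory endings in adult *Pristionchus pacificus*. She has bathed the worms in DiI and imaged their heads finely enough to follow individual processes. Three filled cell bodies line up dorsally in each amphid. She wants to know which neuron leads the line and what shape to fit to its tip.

A dye image records which cells take up dye, and that property can evolve. Start with the *C. elegans* row of ASK, ADL, ASI. Remove uptake from ASI at the rear and add it to ADF in front. Three cells still glow, yet every position has changed identity.

Naming therefore requires a feature independent of uptake. Trace the axon that bypasses the amphid commissure and branches at its lateral entry into the nerve ring. It identifies ADL, last in the *P. pacificus* row. Counting forward gives ASK, then putative ADF, so she should fit two cilia on a bulbous base.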